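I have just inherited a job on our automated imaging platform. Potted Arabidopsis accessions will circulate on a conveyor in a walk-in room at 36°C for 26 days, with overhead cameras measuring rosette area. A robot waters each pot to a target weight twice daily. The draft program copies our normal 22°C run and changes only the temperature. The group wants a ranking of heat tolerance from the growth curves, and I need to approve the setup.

The robot looks after the soil, but I need to think about the air. I can calculate its vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), using Celsius and percent relative humidity. If the copied program holds 60%, the deficit jumps from 1.1 to 2.4 kPa. Seedlings could then stall with every pot at its target weight, probably because uptake cannot match transpiration. My cameras would record that as poor heat tolerance.

Weeks above about 32°C call for at least 80% humidity, on a conveyor just as in a cabinet. That gives roughly 1.2 kPa and should allow leaf growth at 36°C.

I will send a logger around the heated circuit at rosette height, including through the imaging booth. Wherever humidity falls short, I will add humidification, then recheck the temperature and look for lens fogging.

Since 80% is only a working minimum from limited experience, I will pilot wild type first. Any accession that fails gets compared across humidities at 36°C before I label it sensitive.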